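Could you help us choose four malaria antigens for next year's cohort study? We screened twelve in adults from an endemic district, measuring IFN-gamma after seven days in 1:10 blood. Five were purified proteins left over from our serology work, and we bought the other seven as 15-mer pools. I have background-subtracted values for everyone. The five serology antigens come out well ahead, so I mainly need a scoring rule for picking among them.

These readings build up as T cells proliferate under days of stimulation. Peptides probably degrade in blood before delivering it, so your ranking may simply separate proteins from pools.

Postpone the shortlist. Obtain the seven remaining candidates as low-endotoxin recombinant proteins, check endotoxin in the original five, and rescreen all twelve at 5 µg/mL. Alternatively, compare all twelve as peptides in overnight ELISpot.

Support for this effect is limited and reports conflict. Beforehand, try one established antigen in both forms at both durations, using exposed and malaria-naive volunteers.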